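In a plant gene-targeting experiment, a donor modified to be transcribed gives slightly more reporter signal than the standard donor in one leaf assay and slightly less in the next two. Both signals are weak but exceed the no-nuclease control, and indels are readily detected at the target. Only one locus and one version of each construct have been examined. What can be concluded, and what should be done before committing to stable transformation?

There is no evidence that this design helps, but that conclusion applies only to one promoter position and orientation at one locus. The nuclease works, and the nuclease-dependent signal is consistent with low-level targeting, but end-joining capture of the donor could also produce it.

A promoter can do nothing at one end of a donor yet help at the other, and the better end may vary by locus. Build matched donors with no promoter, U6 outside the left arm reading forward, and U6 outside the right arm reading back through the insert.

Sequence both junctions, using one primer outside each homology arm, and confirm donor transcription by RT-PCR with a no-RT control. Then compare the donors on opposite halves of the same leaves, using about eight plants on each of three days and normalizing to a co-delivered reporter. Include a second locus, and a geminiviral replicon donor as another route to improvement.

Take the best donor into a small stable pilot, since leaf signal predicts heritable targeting poorly. Do not default to the standard donor before testing both placements, as it may yield no stable knock-ins.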